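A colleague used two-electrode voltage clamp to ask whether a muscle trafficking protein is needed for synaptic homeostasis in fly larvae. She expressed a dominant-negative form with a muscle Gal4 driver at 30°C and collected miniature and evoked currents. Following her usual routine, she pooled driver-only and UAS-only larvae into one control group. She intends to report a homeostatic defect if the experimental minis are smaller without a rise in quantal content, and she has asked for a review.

The pooled control needs to be split. A muscle driver alone at 30°C can reduce quantal size by roughly a third and raise quantal content by roughly half, leaving evoked responses almost normal. The pool may therefore describe neither genotype. Demanding a difference from each control is no remedy, because larvae that lose compensation can match the driverless animals in quantal content. Clamping the muscle does not undo changes that arose during rearing.

I recommend these steps.

1. Rear wild-type, heterozygous driver, UAS-only and experimental larvae together at each temperature.
2. For every junction, divide mean evoked current by mean miniature current to obtain quantal content.
3. Compare the driver with wild type. The expected offset comes from one laboratory's voltage recordings and its mechanism is unknown, so its size under clamp must be measured.
4. Test the experimental larvae against the driver. Compare UAS-only larvae with wild type to look for leak or insertion effects.
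5. Divide experimental quantal size and content by the driver's values to obtain m and q. When m falls, q near 1/m means full compensation, q between 1 and 1/m means partial compensation, and q at or below 1 means no additional compensation. If m stays near 1 while q falls, consider both lost compensation and reduced baseline release.
6. Repeat any failure at 25°C, confirming that the protein is still adequately expressed. Compensation for impaired receptors can be complete at 25°C yet fail near 30°C, so a protein that merely disturbs receptor delivery could pass for part of the homeostatic machinery.
7. Show that a comparable receptor impairment is compensated under the same conditions. Check input resistance and bouton number too, as both can fall with heat.

Until these checks are done, the recordings cannot establish that the protein is required for homeostasis.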